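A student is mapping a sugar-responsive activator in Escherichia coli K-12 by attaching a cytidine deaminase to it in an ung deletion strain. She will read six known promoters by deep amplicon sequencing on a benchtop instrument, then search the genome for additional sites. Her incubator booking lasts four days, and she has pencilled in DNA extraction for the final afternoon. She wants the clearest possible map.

Measure when editing is highest before committing to an extraction day.

**Question 1. How should she choose the day, and why might the last be a poor choice?**

She should freeze pellets at 12, 24, 36, 48 and 96 hours, read both strong and weak promoters, and plot the most edited base of each. The peak supplies her genome samples. If she cannot run this pilot, she should take 24 hours and expect day four to be lower.

Although edits are inherited, their frequency can fall across promoters after about a day, even with inducer present and small dilutions. Edited cells are probably outgrown, though this is unproven. Absent new editing, a growth deficit s scales the edited odds by 2^(−sg) over g generations, so a 10% deficit halves them in ten generations. Deeper amplicon sequencing only measures that depleted population more precisely. Her own peak could come earlier or later.

**Question 2. What does the complete procedure involve?**

She attaches a highly active deaminase through a short linker at the end farthest from the DNA-binding domain. She induces at an OD600 of about 1.0 and dilutes fivefold into fresh inducer every 12 hours, sampling as above. She sequences peak pellets from three independent cultures at roughly 100-fold coverage and retains shared C-to-T and G-to-A variants. She removes those present in parent, empty-vector or deaminase-only controls and distrusts sites that recur with unrelated regulators. Finally, she searches 100 bases either side of promoter edits for a motif and tests new candidates with binding assays.

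**Question 3. What can she conclude from low or falling values?**

A decline at all six promoters need not indicate a broken construct, because even harmless edits dwindle when their carriers have costly mutations elsewhere. Percentages do not measure affinity, and an unedited promoter may still be bound.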